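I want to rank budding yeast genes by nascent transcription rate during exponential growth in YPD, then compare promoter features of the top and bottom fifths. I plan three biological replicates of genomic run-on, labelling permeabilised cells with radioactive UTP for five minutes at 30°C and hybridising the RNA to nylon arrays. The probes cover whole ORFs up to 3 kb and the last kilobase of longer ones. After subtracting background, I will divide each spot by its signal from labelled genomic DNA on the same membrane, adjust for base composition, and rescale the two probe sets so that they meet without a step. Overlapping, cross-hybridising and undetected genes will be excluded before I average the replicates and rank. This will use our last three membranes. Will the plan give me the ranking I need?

Your genomic DNA signal corrects for how much probe is on each spot, the composition adjustment handles unequal uridine content, and the exclusions remove signals you could not assign. Reading polymerase density as transcription rate assumes similar elongation speeds, which is tolerable for comparing broad fifths.

But does every probe capture the same share of its gene's label? During the run-on, polymerases label RNA downstream of where they stood, and essentially no new ones initiate. The beginning of an ORF is therefore vacated, while polymerases near its end carry label beyond the probe. With uniform loading and an illustrative run of 300 nucleotides, a 500-base ORF loses roughly 30% of its signal, whereas a 3 kb ORF loses 5%. A probe for the last kilobase of a long gene loses little overall, because polymerases arrive from upstream to replace those leaving.

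Any excess of polymerases near the promoter would push the other way, raising the average most in short genes and escaping the terminal probes altogether. I cannot be sure of the net size or direction, but both effects depend on length, and genomic DNA reproduces neither. Joining the probe sets removes the step at 3 kb while leaving the trend among all the shorter genes, which are most of the genome. Three replicates will repeat that trend faithfully.

The strongest genes will probably stay on top, but many near your cutoffs could change groups because of length. Since length is associated with gene function, as in the short ribosomal protein genes, you could then mistake the promoter features of a functional class for predictors of rate.

The membranes can give you suitable data, so use them, but change the analysis before ranking. Fit a smooth curve of log signal against ORF length within each probe set, and rank the residuals. Because that also removes any real dependence on length, report the result as transcription relative to genes of similar size.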